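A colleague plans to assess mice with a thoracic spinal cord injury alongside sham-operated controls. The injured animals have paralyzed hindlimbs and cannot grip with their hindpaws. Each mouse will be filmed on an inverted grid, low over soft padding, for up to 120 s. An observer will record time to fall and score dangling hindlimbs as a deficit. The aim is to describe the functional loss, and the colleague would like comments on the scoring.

Keep the scoring as proposed, with dangling hindlimbs counted as a deficit and latency recorded beside it.

There is a setting in which penalizing free hindlimbs gives the wrong answer. Healthy mice often let go with their hindpaws while their forepaws hold on, and they do so roughly twenty times as often as 16-week-old ataxic woozy mice, which mostly stay attached and pause more. Both groups hang for most of the trial. Counting those releases as errors puts the healthy mice last, so they are scored separately and taken as a likely sign of better function.

That reading concerns animals that are able to hold on with their hindpaws. The injured mice in this plan cannot grip with them at all. Their legs hang because they are paralyzed, and giving credit for it would reward the very loss that the experiment is meant to describe.

The videos should be coded and the number reaching the cutoff reported, as in any grid test. The plan can go ahead with its deficit score unchanged.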